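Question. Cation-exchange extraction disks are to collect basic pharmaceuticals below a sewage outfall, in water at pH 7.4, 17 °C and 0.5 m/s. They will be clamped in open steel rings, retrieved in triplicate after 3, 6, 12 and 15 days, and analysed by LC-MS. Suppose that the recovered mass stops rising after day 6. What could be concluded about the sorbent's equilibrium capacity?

Model answer. Reading a plateau as equilibrium assumes that the collector stays physically unchanged throughout. An unprotected material left in service for long enough may deteriorate, and late measurements then reflect its condition as well as its chemistry.

Here the plateau rests on disks that have spent twelve days or more directly in a current. If they shed material or cannot be extracted whole, their capacity will be underestimated. Bare Empore anion-exchange disks can start losing structural integrity after about seven days in such water, becoming difficult to process at all. The cause is unknown, so for cation-exchange disks this is only a suspicion, but it needs checking before any capacity is quoted.

Expose spares for the full fifteen days, and see whether they can be lifted, dried and eluted intact. Until then, restrict bare disks to screens of one to four days. For longer work, try a 0.2 µm polyethersulfone cover, check that it does not retain the drugs, and calibrate the assembly. Determine each drug's linear period too, since even covered anion-exchange disks can reach half of equilibrium in six days.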